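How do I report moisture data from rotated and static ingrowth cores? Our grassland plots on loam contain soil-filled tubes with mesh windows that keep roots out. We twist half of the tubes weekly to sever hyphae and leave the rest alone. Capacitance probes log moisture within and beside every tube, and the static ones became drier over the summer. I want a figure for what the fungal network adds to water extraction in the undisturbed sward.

Most people subtract static from rotated moisture, but that can exaggerate the contribution. Drying loam can disconnect from mesh, so intact hyphae may just replace ordinary soil flow.

Evaporate fungus-free loam columns with and without a mesh divider, recording weights and potentials on either side. Using your retention curve, match the drier side to the soil beside your tubes and read off both predicted interior moistures at comparable drying rates.

Rotated tubes should match the mesh prediction; check this, since twisting also disturbs contact. Static tubes suggest added extraction only if drier than the undivided prediction.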